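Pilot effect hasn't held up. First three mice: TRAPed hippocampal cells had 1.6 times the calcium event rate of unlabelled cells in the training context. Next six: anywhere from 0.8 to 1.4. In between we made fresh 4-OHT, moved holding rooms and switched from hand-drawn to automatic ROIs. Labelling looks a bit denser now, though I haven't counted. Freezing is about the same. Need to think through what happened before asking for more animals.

My best bet is that three mice overestimated a smaller effect, but the ROI switch and denser labelling could each have diluted a real one. Similar freezing argues against a learning failure. I can check most of this without new animals, in this order:

1. I'll run all nine mice through the automatic pipeline and hand-draw the later six, blind to label. Activity-based detection misses quiet cells, so dropping quiet unlabelled neurons would shrink the ratio. If the effect follows the method, I'll use anatomical masks with identical neuropil correction throughout, bearing in mind that my original drawing may have been biased.

2. I need to count labelled cells at matched depths and thresholds. A higher effective 4-OHT dose, perhaps because the old stock had degraded or precipitated, would tag less selectively. Density tracking the ratio within the later six would support dilution. I'll compare preparation records, then standardise dose, vehicle and injection timing.

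3. The new room could have raised background Fos through noise, transport or a different light schedule. I'll check the logs and any home-cage controls, although existing tissue probably can't separate room from drug. The fix is a week or two of acclimatisation, daily handling and quiet hours around tagging.

4. I'll plot absolute rates for both populations in each mouse, with bootstrap intervals on the ratios. That shows whether tagged rates fell, unlabelled rates rose, or a few cells drove the pilot.

If reanalysis reconciles the cohorts, I'll lock the pipeline and accept whatever effect remains. If density really rose, I'll request a small histology cohort first, comparing home-cage and trained mice at two doses, with about three per group. If neither explains it, I'll treat all nine as my best estimate and power a fresh cohort for the smallest effect worth pursuing, using the between-mouse variance. I shouldn't plan around 1.6.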